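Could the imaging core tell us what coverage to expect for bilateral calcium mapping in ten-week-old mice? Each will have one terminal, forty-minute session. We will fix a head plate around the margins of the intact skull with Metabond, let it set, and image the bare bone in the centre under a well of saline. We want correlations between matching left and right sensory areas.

The usual concern is that exposed skull whitens as it dries, but yours will stay under saline.

What caught our attention was a self-setting cement in an optical preparation. Anything that hardens unprompted can trap bubbles or develop drying marks after the chance to fix them has passed. Spread over a skull, it can hide patches of cortex, each also costing you the comparison with the opposite side. Labs differ in how much trouble they have, but this is the reason to favour UV-cured NOA61 under glass for chronic windows.

For that to happen, however, the cement must lie between cortex and camera. Yours sits at the margins, and the light crosses only saline and bone. Expect continuous coverage of the exposed areas, with the ordinary blur of intact skull. Confirm the view as you focus, and use Metabond as planned.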